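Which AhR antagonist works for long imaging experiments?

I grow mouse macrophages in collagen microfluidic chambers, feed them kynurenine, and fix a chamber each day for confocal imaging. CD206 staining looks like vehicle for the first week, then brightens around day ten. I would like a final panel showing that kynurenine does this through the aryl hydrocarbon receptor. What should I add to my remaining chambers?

Add the kynurenine 3-monooxygenase inhibitor UPF648 first. Your delay suggests macrophage-made quinolinate, which is proposed to raise CD206 through NMDA receptors, Foxo1 and PPARγ. An AhR antagonist cannot identify the active molecule.

Run vehicle, kynurenine and equimolar quinolinate, each with and without UPF648, and confirm by mass spectrometry that quinolinate production falls. If kynurenine stops working while quinolinate still brightens the cells, conversion explains your staining. If kynurenine works despite a verified block, pursue direct signaling or another metabolic branch. The NMDA assignment rests mostly on drugs, so check it by knockdown.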